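A sign that identifies one thing in familiar material may cover several in new material. Pink flesh normally marks a legume root nodule as infected with symbiotic bacteria. Chickpeas given the hormone cytokinin, however, can grow uninfected swellings that turn pink through an unidentified pigment, so scoring by colour exaggerates infection. Stained sections tell the two apart.

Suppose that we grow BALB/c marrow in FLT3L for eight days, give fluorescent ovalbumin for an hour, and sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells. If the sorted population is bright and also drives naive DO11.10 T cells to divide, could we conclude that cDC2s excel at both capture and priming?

No. The gate, like pinkness, may cover two things, with one supplying the brightness and the other the priming. In C57BL/6 cultures, about half of it can be CD115+ CX3CR1+ DC precursors that capture avidly and prime poorly, so cDC2 uptake is overstated. Suspect this in BALB/c, and test it:

1. Add CD115, CX3CR1 and CD83 to the panel, keeping cells cold.
2. Sort CD115− CX3CR1− cDC2s as mature (CD83+) and immature (CD83−), and keep the double positives.
3. Compare each fraction's uptake at 37°C and 4°C, and titrate each against T cells.
4. Credit cDC2s only with what the double negatives do, which should be modest capture and strong priming.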